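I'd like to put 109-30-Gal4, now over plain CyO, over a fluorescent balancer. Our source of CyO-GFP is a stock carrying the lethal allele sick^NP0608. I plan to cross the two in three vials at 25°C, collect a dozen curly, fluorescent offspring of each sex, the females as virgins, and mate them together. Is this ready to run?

Best answer: You're bringing a tool chromosome together with a mutant one, so it's fair to ask what else the tool carries. An insertion can break its host gene, and offspring can die if their other copy is broken too. That applies to this pair. 109-30-Gal4 lies in *sickie* (*sick*) and fails to complement sick^NP0608, so straight-winged adults will be about zero instead of one third.

But those aren't the flies you're collecting. A fluorescent fly received CyO-GFP from the mutant parent, and so cannot also have received that parent's *sick* allele. Since offspring with two CyO balancers die, every curly, fluorescent adult has the driver over CyO-GFP. Losing their straight-winged siblings neither changes that genotype nor reduces their number. Set up your three vials and intercross as planned.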